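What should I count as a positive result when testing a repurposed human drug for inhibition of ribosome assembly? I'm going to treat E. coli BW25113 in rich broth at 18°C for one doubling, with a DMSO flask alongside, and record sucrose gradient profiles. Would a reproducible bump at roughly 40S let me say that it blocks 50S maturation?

A gradient sorts particles by sedimentation, so different things can land together. Real 50S precursors run near 40S, but so does an unidentified particle induced by vancomycin, which doesn't target ribosomes. Evidence for that comes only from one setup at 15°C, so check at 18°C.

Run vancomycin beside DMSO and your drug, matching MIC multiples, and harvest early as well as late. Test the bump for unprocessed 23S, depleted late proteins and conversion to 50S after washout. Those tests may not separate the two, so keep the control. Don't score the bump alone as positive.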